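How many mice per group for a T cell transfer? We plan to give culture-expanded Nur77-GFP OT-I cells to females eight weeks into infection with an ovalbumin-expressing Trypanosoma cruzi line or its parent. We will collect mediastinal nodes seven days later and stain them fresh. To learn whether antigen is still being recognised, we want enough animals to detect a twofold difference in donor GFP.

Best answer: Your calculation would rest on an indirect signal, read once, in cells and hosts unlike those in which it is usually trusted. Under new conditions such a signal may stop distinguishing positives from negatives, and extra replicates then only measure the lack of a difference more precisely.

Your signal is GFP, and the new conditions are prior culture, chronic infection and a week's wait. In chronic Toxoplasma infection, expanded OT-I cells can be equally green at day seven with or without ovalbumin, although antigen makes complete loss of a division dye four to six times as common. Nobody knows why. For T. cruzi this is only a suspicion, but you could end up with a large experiment that wrongly says recognition has ceased.

Size the experiment on proliferation. Run a pilot with congenically marked cells, labelled with CellTrace Violet after expansion and just before transfer. Measure the percentage of donors that have fully diluted the dye, and subtract the mean for parental-infected mice. Don't substitute a distant node for those mice, since it may be just as positive.

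Use the pilot's variance to choose your numbers, spread them over about three experiments, and treat experiment as a block. Record GFP too, but give it a say only if it separates the two infections.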